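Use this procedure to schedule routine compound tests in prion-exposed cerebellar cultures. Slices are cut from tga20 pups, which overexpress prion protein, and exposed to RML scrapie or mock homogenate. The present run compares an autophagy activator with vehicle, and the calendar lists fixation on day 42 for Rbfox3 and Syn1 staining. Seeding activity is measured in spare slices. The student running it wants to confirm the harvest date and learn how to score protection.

Staining falls when accumulated prions damage neurons and synapses, at a pace that depends strongly on how much prion protein the tissue makes. Wild-type CD1 slices exposed to RML need about 20 weeks to show loss, long after prion load levels off, so their comparisons belong on days 140–168. These donors overexpress the protein, and the usual six-week endpoint is appropriate.

1. Keep the day 42 harvest. Degeneration is expected by about then in tga20 slices, so months of extra culture are unnecessary.

2. Prepare 18 mL of dosed medium per insert, plus overage. That supplies three 1 mL changes a week for six weeks.

3. Fix and stain every group together, so that differences in age or processing cannot mimic protection.

4. Measure Rbfox3 and Syn1 area in confocal projections, averaging three granule-layer fields per slice to reduce local variation.

5. Check that infected vehicle slices have less signal than mocks, as in any protection assay. Then compare activator with vehicle and report how much of the deficit it prevents.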